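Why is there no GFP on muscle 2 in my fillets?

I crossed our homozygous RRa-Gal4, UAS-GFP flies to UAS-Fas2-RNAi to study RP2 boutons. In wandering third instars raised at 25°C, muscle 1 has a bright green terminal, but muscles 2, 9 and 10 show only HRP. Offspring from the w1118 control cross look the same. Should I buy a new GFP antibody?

Your antibody works on muscle 1, so suspect the cross. It leaves one driver-GFP copy, which in third instars labels essentially only aCC. RP2 generally needs two, and brighter staining would not strengthen the knockdown.

Build a stock carrying both the RNAi and the driver, recombining them if both are on III. Cross it to the driver stock and dissect RNAi-bearing driver homozygotes, alongside two-copy controls.

Not every lab sees this pattern, so first stain a few for GFP on muscles 2, 9 and 10, and confirm Fas2 loss in RP2 itself.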